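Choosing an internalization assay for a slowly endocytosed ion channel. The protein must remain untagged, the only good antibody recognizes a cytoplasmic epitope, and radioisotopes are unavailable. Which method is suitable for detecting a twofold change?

Use cleavable surface biotinylation with an immunoblot readout. Detection follows lysis, so the cytoplasmic epitope is no obstacle, and a small gain over low background is easier to measure than a small loss from the surface.

1. Label with fresh sulfo-NHS-SS-biotin at 0.5 mg/mL for 30 minutes on ice, then quench with glycine.
2. Warm to 37°C for 15, 30, 60 and 120 minutes in a pilot, then choose a time on the linear rise. Leupeptin helps limit degradation during long chases.
3. Strip with three cold 15-minute washes in fresh 50 mM MesNa at pH 8.6, and quench with iodoacetamide.
4. Lyse, capture on NeutrAvidin, and elute in reducing sample buffer at 37°C for 30 minutes, since many channels aggregate when boiled.
5. Blot alongside a stripped, unwarmed control and a dilution series of unstripped surface sample. Subtract that control and express uptake as a percentage of surface.

Stripping efficiency sets your sensitivity: if only 5% internalizes, aim for about 1% residual label or less. With that, three or four independent experiments should usually resolve a twofold change. Probe transferrin receptor as a positive control and a cytosolic protein to detect leaky cells.

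If the channel labels poorly because it has few exposed lysines, label its glycans, if present, using mild periodate oxidation and a disulfide-cleavable biotin hydrazide.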